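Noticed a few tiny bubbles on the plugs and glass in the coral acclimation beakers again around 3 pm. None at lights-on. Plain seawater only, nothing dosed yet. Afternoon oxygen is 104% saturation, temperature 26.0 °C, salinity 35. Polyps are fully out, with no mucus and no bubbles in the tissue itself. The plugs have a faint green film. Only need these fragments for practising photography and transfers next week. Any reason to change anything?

No, they're fine for next week's practice. The bubbles are almost certainly oxygen from the green film photosynthesising, which is why they appear by afternoon and are absent at lights-on. A reading of 104% is unremarkable, and the fragments sound healthy, so carry on with your usual water changes.

For cleaner photographs, shoot in the morning or dislodge the bubbles with a gentle puff of seawater from a pipette. If the film gets in the way, brush the plugs with a soft toothbrush, keeping clear of the tissue.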